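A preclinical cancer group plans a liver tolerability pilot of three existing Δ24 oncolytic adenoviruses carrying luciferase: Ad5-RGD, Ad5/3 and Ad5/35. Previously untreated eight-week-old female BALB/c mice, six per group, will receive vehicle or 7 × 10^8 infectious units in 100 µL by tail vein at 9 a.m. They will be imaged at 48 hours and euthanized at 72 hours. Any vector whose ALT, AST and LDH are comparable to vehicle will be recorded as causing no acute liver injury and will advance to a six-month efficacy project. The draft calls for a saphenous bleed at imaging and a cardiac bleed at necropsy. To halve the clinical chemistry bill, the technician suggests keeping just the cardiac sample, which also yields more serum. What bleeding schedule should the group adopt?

We want to record that a vector causes no acute liver injury, so we need to ask what a single sample at 72 hours could miss. Serum volume doesn't decide it, since a saphenous bleed can usually support three enzyme assays on a small-volume analyser. Nor do we need to allow for existing antiviral immunity in previously untreated mice. Differences between bleeding sites are manageable because we compare each sample with vehicle collected the same way.

Timing is harder to dismiss. Intravenous adenovirus reaches the liver within minutes, and uptake by Kupffer cells can cause cell death and inflammation within hours. Injury from viral gene expression in hepatocytes can follow over days, which the cardiac sample is suited to detect, though labs report mixed results on this two-phase pattern. But human adenoviruses replicate poorly in mice, so we cannot count on an early insult being sustained. LDH and AST clear quickly, and a modest ALT rise could also fade by day three. We don't know that this dose will cause such a spike, but normal terminal values would not exclude it, and the three capsids may behave differently.

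Does keeping the draft solve that? The 48 hour bleed is convenient because we are already imaging, but it could also fall after an early spike, and it largely samples the same phase as necropsy. If we pay for two samples, we learn more by putting one in each phase. Dosing at 9 a.m. makes an early one practical that afternoon.

We should therefore keep two bleeds, moving the saphenous sample to about six hours, at 3 p.m., and retaining the cardiac sample at 72 hours, in every group. We should flag haemolysed samples, since they can falsely raise AST and LDH. I am confident that the terminal sample alone cannot support the claim, though less sure of the best early hour.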